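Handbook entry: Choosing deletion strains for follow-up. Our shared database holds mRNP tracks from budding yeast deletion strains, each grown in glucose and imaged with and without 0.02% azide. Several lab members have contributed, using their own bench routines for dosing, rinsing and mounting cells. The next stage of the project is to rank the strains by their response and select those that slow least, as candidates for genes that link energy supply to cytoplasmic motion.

The usual approach ranks all strains given the same dose, which can mistake handling for genotype. Expect wild-type diffusion to fall by roughly 60% when azide goes straight into the culture, but roughly 30% after a sugar-free wash. A washed strain can therefore look resistant.

1. Sort records by delivery, and repeat any with unknown handling. The routes acidify the cytosol differently, which may cause the gap.
2. Retest candidates beside wild type using one protocol. To match starvation's ATP drop, wash five times without sugar, then give 2% glucose with 0.02% azide for 30 minutes.
3. Include untreated, starved and washed-then-refed cells at one medium pH, to expose handling effects.
4. Rank by 1 − K(treated)/K(untreated), where K is each strain's effective diffusion coefficient, so that baseline differences are accounted for.
5. Measure ATP, cytosolic pH and volume, because a candidate may simply acidify less. Test this with pH-matched sorbate, and test shrinkage with NaCl.

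These sizes rest on one mRNP, so run both deliveries on your wild-type reporter before comparing older records.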